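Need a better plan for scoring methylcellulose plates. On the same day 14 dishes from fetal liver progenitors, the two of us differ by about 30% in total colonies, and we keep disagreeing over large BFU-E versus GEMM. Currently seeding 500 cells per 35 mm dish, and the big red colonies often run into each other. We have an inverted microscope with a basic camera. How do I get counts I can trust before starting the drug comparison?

Seed fewer cells first, since merged colonies probably explain much of the disagreement, then fix your scoring rules.

1. Run a pilot at 100, 150 and 250 cells per dish in triplicate. Aim for roughly 30 to 50 well separated colonies.

2. Write the criteria down together. Call GEMM only when a distinct population of colorless myeloid cells accompanies the erythroid cells in one colony. Fetal BFU-E can be huge and multicentric, so ignore size and agree when neighboring clusters count as one.

3. Photograph 20 to 30 disputed colonies, then pick about ten for cytospin and Giemsa staining, or flow for CD235a, CD15 and CD14. Those verified images become your reference set.

4. Scan on a gridded dish at low power and confirm identity with the 10x objective, focusing through the colony. Mapping positions around day 7 to 10 helps resolve later mergers.

5. Score coded dishes independently, aiming for totals within about 10%. If you miss that, compare square by square to find why.

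For the drug comparison, have one blinded person score everything on the same culture day, with the other checking a fifth of the dishes. Compare each donor with its own vehicle control. If BFU-E versus GEMM remains unreliable in the pilot, pool them and make total colonies your primary endpoint.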